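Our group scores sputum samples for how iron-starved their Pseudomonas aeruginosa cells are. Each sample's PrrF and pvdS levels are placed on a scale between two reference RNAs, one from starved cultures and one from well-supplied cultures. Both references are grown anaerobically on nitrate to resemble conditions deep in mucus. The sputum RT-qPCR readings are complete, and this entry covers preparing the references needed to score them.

1. Make the starved reference with calprotectin, which binds Fe(II) yet permits growth and strong induction. Leaving iron out nearly halts these cultures and hardly raises either transcript, so the two ends of the scale would almost coincide.
2. Give both references defined medium with 10 mM nitrate, 5 µM Fe(II), the usual trace metals, and 1 mM calcium, because tight binding requires calcium.
3. Add 10 µM calprotectin heterodimer to one and equal buffer to the other, so that only the protein differs.
4. Inoculate at OD600 0.05 from a metal-replete preculture, since pre-starvation is unlikely to help. Grow for about 8 hours at 37°C in purged, stoppered, acid-washed glass to exclude oxygen and stray metal.
5. Accept a batch only if viable counts rise and PrrF, feoB, and phuR are induced. Expect PrrF to climb tens of times or more. Neither low yield nor low cellular iron demonstrates a response.
6. Record znuA and mntH2, because the protein also withholds other metals.
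7. Test a small batch before scoring sputum, because experience elsewhere is mixed.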